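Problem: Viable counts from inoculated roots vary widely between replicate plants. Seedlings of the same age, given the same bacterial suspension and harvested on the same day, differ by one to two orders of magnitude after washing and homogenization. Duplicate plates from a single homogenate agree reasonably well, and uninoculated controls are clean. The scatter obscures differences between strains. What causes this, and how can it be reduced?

The likeliest cause is inconsistent washing and recovery, on top of real differences between roots. Agreeing duplicate plates and clean controls largely clear the final plating step and contamination, so look upstream.

Start with the wash. Loosely attached cells and carried-over liquid can outnumber the firmly attached population, so small handling differences have large effects. Give each root three washes in fresh tubes of 10 mL buffer, at a fixed time and speed, then blot it in the same way. Next, consider incomplete disruption, since a biofilm fragment yields just one colony. Bead-beat in a fixed volume for a fixed time, keeping samples cool, and check microscopically for clumps.

The plants are the next source. Seedlings of equal age differ in root length, branching and damage, and colonization is patchy. Select them for size, handle them by the shoot, sample the same region, and normalize to length if the roots are too small to weigh accurately. Uneven inoculation also contributes, so remix the suspension between plants, immerse roots equally, and randomize positions to spread out drying and lighting effects.

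To tell these apart, run about eight plants with one strain, harvesting eight more just after a short attachment period of an hour or so. Wide scatter at that early point implicates inoculation or handling, whereas scatter that appears only later suggests variable growth or clumping. Plate the last wash too: counts approaching those of the root indicate inadequate washing. Then homogenize a few samples a second time, because a rise in counts shows incomplete disruption.

Some variation will remain, and an SD of 0.3 to 0.5 log is common. Analyze log counts from 10 to 12 plants per strain in each of three runs, treating run as a block. If the strains still cannot be separated, co-inoculate each with a distinguishably marked reference and compare output with input ratios. This cancels much of the variation between plants, although it measures competitive colonization.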